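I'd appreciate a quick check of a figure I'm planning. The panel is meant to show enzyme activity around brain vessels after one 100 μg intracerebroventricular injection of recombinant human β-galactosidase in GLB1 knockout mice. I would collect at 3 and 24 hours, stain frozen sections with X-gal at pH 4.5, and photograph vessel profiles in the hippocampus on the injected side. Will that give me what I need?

Yes, those times suit your figure. They cause trouble when someone wants to see hippocampal neurons, which are still unstained during the first day and can make a good injection look unsuccessful. Your subject is the activity around vessel-like structures, and that is visible at both 3 and 24 hours.

Cut sections at matching hippocampal levels and stain both time points in the same session. Include wild-type tissue to confirm that the reaction works, and tissue from an untreated knockout to establish background. Photograph everything with the same illumination and exposure. If the legend will call the structures blood vessels, add an endothelial marker, since shape alone only suggests what they are.

An injected brain with no blue at all, beside a well-stained wild-type section, should send you to the cannula and the enzyme stock. Pale neurons next to blue vessel profiles are expected and need no troubleshooting.

This panel has no need of a later group. Go ahead with the 3-hour and 24-hour collections.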